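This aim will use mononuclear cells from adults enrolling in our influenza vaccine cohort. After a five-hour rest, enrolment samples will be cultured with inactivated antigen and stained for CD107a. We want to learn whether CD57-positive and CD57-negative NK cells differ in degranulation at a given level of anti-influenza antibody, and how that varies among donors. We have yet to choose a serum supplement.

The customary choice, pooled adult AB serum, would itself contribute to the response. A uniform supplement that drives a readout can conceal an effect when it replaces the very thing that differs between samples. Thus the pool's anti-influenza IgG can leave CD107a and CD25 looking much the same before and after vaccination.

Your question, however, compares cells at one visit and at a given antibody level. There is no change in antibody to conceal, and the pool provides exactly the constant trigger you need.

Use one intact lot at 10% for everyone. Labs' results with pooled serum vary, so see that it supports antigen-induced CD107a during your ordinary batch test. Then add anti-CD107a at the start of culture, subtract matched no-antigen controls, and compare the subsets within each donor.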